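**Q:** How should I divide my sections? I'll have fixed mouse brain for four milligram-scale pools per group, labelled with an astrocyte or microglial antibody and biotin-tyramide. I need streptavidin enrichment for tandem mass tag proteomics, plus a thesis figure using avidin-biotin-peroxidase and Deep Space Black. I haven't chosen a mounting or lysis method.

**A:** Dividing them supposes that one readout destroys the next, but securely held targets often come through processing. Even in ethanol-preserved milk, enough bacterial DNA can escape a digestion aimed at host DNA to be sequenced.

Your biotin stays bonded to protein beneath the stain, so reserving tissue for pictures would throw away a replicate.

Use the same sections for both. They remain fit for enrichment and quantification after hot SDS, which probably denatures the avidin. Stain one pool per group, photograph it wet, and retrieve it. Sonicate all pools separately in buffered 4% SDS and 1% deoxycholate, give them an hour at 99 °C, and halve the SDS concentration before capture. Then verify that stained and unstained pools cluster together by cell type.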